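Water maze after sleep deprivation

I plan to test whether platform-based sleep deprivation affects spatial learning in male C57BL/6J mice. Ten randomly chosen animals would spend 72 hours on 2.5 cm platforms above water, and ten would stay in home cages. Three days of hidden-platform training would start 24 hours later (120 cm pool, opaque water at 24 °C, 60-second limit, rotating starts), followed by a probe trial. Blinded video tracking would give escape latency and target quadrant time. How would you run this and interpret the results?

Escape latency is essentially distance divided by speed, so I first wonder whether tired mice could look like poor learners. Turning 20 seconds into 30 would require swimming a third slower. After 24 hours of recovery, in trials lasting at most a minute, that seems unlikely, especially through three training days. If learning were intact and only speed suffered, I would see normal path lengths and normal quadrant preference, so the tracking would expose it.

What else differs between the groups? Platforms bring confinement, dampness and stress along with predominantly REM sleep loss. Home-cage controls measure the effect of that whole procedure, which suits the question as posed. To attribute an effect specifically to lost sleep, I would add a group on platforms wide enough for sleeping. Rebound sleep before training could also shrink the effect, so a null result would not exclude an acute deficit.

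I would run it as planned, with about four trials daily, fixed room cues, drying and warming between trials, and a probe 24 hours after training. I would extract speed, path length, floating and wall-hugging from the same videos and finish with a brief visible-platform test. I expect similar swimming speeds in both groups. Longer latencies with longer paths and target quadrant time nearer the 25% chance level would then indicate impaired spatial learning persisting after platform deprivation, with fatigue an unlikely explanation.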